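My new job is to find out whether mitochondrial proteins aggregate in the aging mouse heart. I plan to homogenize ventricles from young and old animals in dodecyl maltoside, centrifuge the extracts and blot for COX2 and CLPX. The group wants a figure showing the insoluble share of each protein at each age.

A pellet band arises whenever a protein sits in something large enough to sediment, which needn't be an aggregate. In LONP1-depleted human cells, COX2 sediments after mild extraction, yet less does so after sonication, while CLPX and TID1 hold firm. That pattern is unproven in heart or with aging, but sonication is where I should start.

I'll extract in 1.5% dodecyl maltoside for 30 minutes on ice, hold some back, and sonicate the rest on ice in eight 5-second bursts. All tubes get 20,000 × g for 20 minutes at 4°C. After two PBS washes, each pellet gets an hour in its starting volume of 8 M urea with 1% SDS. Equal-volume lanes will give me pellet/(pellet + supernatant).

To check my settings, I'll process LONP1-depleted human cells alongside, trying less power if their CLPX leaves the pellet. If only my target is released, I'll run its supernatant on a native gel before calling it unaggregated.

My figure will mark as strongly insoluble only those proteins whose old-over-young excess withstands sonication.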